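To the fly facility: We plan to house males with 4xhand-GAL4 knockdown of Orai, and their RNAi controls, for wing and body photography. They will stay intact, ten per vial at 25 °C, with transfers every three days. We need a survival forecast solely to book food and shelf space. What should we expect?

Thanks for the details. Your cross relies on a driver that reaches beyond its nominal tissue, which misleads when everything it does is assigned to that tissue. Immunologists likewise overcount mouse abdominal macrophages by using CD115, a marker that apparent dendritic cells also carry.

Here the knockdown damages wings, probably through hand expression in their accessory pumps, and makes the cardiac lifespan deficit look about 2.5 times its size. That may well happen in your vials. However, you are assigning deaths to no organ, and a dead fly frees the same space whatever killed it.

Ordinary winged survival is therefore the figure you need. Expect roughly half the knockdown males to die within two weeks, and half the controls by about six. Book accordingly, and house them as planned.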